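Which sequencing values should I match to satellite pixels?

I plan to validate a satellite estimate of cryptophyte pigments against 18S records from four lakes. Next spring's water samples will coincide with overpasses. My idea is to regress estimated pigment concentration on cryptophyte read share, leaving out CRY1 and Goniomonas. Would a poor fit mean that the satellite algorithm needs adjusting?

Best answer: Not necessarily. Photosynthetic genera can dominate a reservoir's cryptophyte reads even when pigmented cryptophytes are scarce and cells that bind a cryptophyte probe without showing plastids abound, few of them CRY1. Read shares also depend on other eukaryotes.

Keep Lugol-fixed aliquots dark, then count and measure plastid-bearing cryptophytes in settling chambers. In each lake, compare counts and filtered reads on six to eight dates bracketing the bloom, as shares of matching taxa and sizes. Accept reads as supporting evidence of relative abundance only where they track counts, and regress your pigment concentrations on counted biovolume.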